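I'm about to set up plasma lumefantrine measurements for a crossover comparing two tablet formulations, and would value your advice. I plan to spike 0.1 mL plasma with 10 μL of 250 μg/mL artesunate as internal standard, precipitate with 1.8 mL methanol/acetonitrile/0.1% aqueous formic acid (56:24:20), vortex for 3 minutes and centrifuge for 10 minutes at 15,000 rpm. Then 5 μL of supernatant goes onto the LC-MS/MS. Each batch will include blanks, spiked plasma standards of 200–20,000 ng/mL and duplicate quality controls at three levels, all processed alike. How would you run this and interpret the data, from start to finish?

My first thought is that lumefantrine is very lipophilic and heavily protein bound, so it could go down with the pellet without artesunate following it. But eighteen volumes of precipitant give about 75% organic solvent, which disrupts protein and lipoprotein binding, while the acid protonates the drug and helps dissolve it. Even the top standard becomes only about 1 μg/mL. I would expect high recovery, and any constant fractional loss is shared by the plasma standards. To mislead, recovery would have to differ between standards and samples by roughly 15%, or systematically between formulations, and neither seems likely.

I also wonder about artesunate hydrolysing in plasma. That needs standing time, so spiking just before precipitation and cooling the autosampler should keep it minor.

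So I would run it as planned. I would validate recovery, stability, carryover and matrix effects in six plasma lots, then thaw and mix samples thoroughly, extract them, and use C18 separation with positive electrospray, monitoring approximately m/z 528 to 510 for lumefantrine. Each volunteer's two periods would share a batch. I would fit area ratios with 1/x² weighting, requiring standards within 15% (20% at 200 ng/mL) and at least four of six controls within 15%, including one per level. I would flag results below 200 ng/mL as unquantifiable and check predose samples for residual drug. Finally, I would analyse log-transformed Cmax and AUC for formulation, period, sequence and subject, concluding bioequivalence if both 90% confidence intervals for the ratios lie within 80–125%.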